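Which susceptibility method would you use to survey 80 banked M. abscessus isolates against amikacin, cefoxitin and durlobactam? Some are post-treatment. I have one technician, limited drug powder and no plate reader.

I'd use visually read CLSI M24 broth microdilution for amikacin and cefoxitin, and agar dilution for durlobactam, since broth can miss acquired durlobactam resistance, at least in laboratory strains.

1. Prepare and freeze amikacin and cefoxitin plates at −80°C, twofold from 0.5 to 256 µg/mL in cation-adjusted Mueller-Hinton broth.
2. Subculture for purity and test about 20 isolates weekly, keeping each patient's together.
3. Inoculate at 5 × 10⁵ CFU/mL in 100 µL, including growth and sterility controls and M. peregrinum ATCC 700686 for QC.
4. Read after 3 to 5 days at 30°C, once growth is adequate. Post-treatment isolates may lag.
5. For durlobactam, use 48-well 7H10 plates, 0.5 mL per well, at 1 to 128 µg/mL, with drug-free wells and ATCC 19977. Spot 15 µL at OD600 0.05 and read after five days at 37°C, validating locally. Allow about 15 mg, prioritising post-treatment isolates and their baselines if short.
6. Repeat unexpected results and fourfold rises, and sequence rrs for amikacin MICs of 64 or above.

Report durlobactam as agar MICs only, since breakpoints are lacking. If labour is tightest, buy Sensititre plates for the other two drugs.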